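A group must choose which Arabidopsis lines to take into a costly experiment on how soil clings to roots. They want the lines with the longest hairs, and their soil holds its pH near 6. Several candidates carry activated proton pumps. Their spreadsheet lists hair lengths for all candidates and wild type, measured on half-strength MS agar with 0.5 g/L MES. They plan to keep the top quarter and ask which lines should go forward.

Each recorded length reflects both the plant and what its root did to the agar. Activated pumps release enough acid to lower the pH of this medium, and hairs end up shorter at low pH.

**Question 1. Why might the spreadsheet select the wrong lines?**

It penalises strong acidifiers. Lines near the bottom could have longer hairs than wild type where pH is held steady, so useful candidates might be discarded.

**Question 2. What should the group do before choosing?**

They should regrow candidates and wild type with 0.5 g/L and 10 mM MES side by side, both at pH 5.7 and ideally with equal potassium. They should measure several hundred hairs per group at one age, replicate by seedling or plate, and test whether each line's difference from wild type changes with buffer. Lines that rank highly at 10 mM belong on the shortlist.

**Question 3. Does that guarantee long hairs in soil?**

It does not. Evidence for the reversal is limited to one pump on agar, so they should inspect hairs in a few pots first.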